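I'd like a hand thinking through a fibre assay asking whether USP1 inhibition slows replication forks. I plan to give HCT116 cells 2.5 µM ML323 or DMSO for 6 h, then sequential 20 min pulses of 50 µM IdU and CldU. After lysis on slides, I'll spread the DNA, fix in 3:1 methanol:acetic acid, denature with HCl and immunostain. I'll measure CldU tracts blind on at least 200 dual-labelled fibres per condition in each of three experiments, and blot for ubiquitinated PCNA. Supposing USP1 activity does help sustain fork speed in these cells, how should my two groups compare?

I'll follow the label from the medium to the measured tract. IdU enters the cells, is phosphorylated and goes into new DNA, and CldU then takes over. Leftover IdU could blur the junction, particularly at equal concentrations, but quick warm washes remove most of it and both groups share the same brief lag. Lysis, spreading, fixation and acid treatment lose some fibres and stretch others, with no obvious reason to favour either group. Requiring both labels excludes origins that fired in the second pulse and forks that stopped in the first, so my number describes ongoing forks.

Could incorporated CldU be removed before I measure it? Nascent strand degradation would shorten tracts, but substantial loss usually takes hours of fork arrest, and here the cells are harvested straight after a 20 minute pulse. Tract length should mainly reflect progression, including brief pauses.

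Then I ask whether the drug could shorten tracts through another target. ML323 is a selective allosteric inhibitor of USP1–UAF1, and 2.5 µM is modest for cellular work. Another target would have to be substantially inhibited at that dose and also matter for fork speed, which seems unlikely. Increased ubiquitinated PCNA will show that USP1 was inhibited, although it cannot by itself prove the cause of slowing. Because inhibition is reversible, I would keep ML323 in both pulses.

If USP1 helps sustain fork speed, I expect shorter CldU tracts with ML323 than with DMSO, seen as overlapping distributions with a lower median in each experiment, alongside more monoubiquitinated PCNA. As a rough scale, control forks moving at 1 kb per minute would leave 20 kb tracts, about 8 µm long, and treated forks would fall below that. I can't predict the size of the drop, but the design is suited to detecting it.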